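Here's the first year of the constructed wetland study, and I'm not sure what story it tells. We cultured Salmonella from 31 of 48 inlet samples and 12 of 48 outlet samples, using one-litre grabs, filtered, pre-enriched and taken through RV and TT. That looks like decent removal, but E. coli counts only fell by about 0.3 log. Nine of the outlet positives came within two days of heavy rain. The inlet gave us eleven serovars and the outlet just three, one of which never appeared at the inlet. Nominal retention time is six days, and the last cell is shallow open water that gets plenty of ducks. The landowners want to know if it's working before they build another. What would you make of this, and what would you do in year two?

I'd tell the landowners that it looks helpful in dry weather but unreliable after storms, and to wait a year before copying the design. Positives fell from 65% to 25%, but presence in a litre doesn't measure removal, and the E. coli drop is only a halving.

With nine of twelve outlet positives following rain, my first suspect is storm flow short-circuiting the cells or stirring up sediment. Ducks come next, as they could be adding E. coli after treatment. They might also explain the outlet-only serovar, though you could easily have missed it at the inlet.

In year two, start with tracer tests at base flow and storm flow, using bromide or rhodamine WT, since some water may be crossing in hours. Log flow at both ends and switch to a Salmonella MPN, say triplicate 1 L, 100 mL and 10 mL portions, so you can compare loads. Sample fortnightly and through four to six storms.

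RV and TT can both miss Salmonella from surface water, possibly because the bacteria are stressed, which could flatter your outlet results. Check by also streaking every pre-enrichment directly onto XLT-4. Count confirmed isolates from any route, but compare years on broth results alone.

Above all, add a sampling point just before the last cell. A rise across it, backed by an avian faecal marker or matching isolates from droppings, would argue for planting it densely. Early tracer breakthrough would argue for baffles or storm storage upstream.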